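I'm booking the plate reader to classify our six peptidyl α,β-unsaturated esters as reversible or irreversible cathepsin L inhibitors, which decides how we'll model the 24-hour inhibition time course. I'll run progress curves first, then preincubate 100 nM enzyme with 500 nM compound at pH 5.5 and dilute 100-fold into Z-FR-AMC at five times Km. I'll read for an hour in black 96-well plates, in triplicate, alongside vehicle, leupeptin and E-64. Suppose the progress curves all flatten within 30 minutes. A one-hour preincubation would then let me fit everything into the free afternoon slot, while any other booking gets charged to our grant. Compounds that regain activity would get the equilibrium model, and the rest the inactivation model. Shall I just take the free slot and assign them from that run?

A one-hour preincubation is enough if the flattening means inhibition is complete, but the reader sees accumulated AMC, which levels off whenever production stops. Enzyme decay could do that, and so could running out of substrate. Assuming typical values of 2 µM for Km and 10 per second for turnover, 1 nM enzyme would consume most of your 10 µM substrate in about 20 to 30 minutes. So the plateaus alone don't show that your compounds have finished reacting.

That matters because enzyme that was never modified gives the same signal after dilution as enzyme released by a rapidly reversible inhibitor. Unsaturated esters can be slow Michael acceptors. At an illustrative 200 per molar per second, 500 nM compound would leave about 70% of the enzyme active after an hour, yet almost none after 24 hours. You would give that compound the equilibrium model and miss the behavior you want to describe. E-64 reacts quickly, so it would look perfect regardless.

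Carryover worries me less. Dilution leaves 5 nM compound, and substrate competition weakens it sixfold, so only roughly nanomolar or tighter binders would stay substantially inhibited at equilibrium. The fivefold excess over enzyme is also enough for complete reaction. Time is the main uncertainty, and preincubation needs no plate reader.

Take the free slot, but don't assign from the one-hour incubation alone. Start a second set on the bench that morning, about six hours ahead, with equally aged vehicle to account for enzyme decay, and dilute both sets onto the same plate. Include an AMC standard matching full conversion so that you use only rates measured before depletion. Give the equilibrium model to compounds that demonstrably inhibit and then recover equally at both times, and the inactivation model to those whose unrecovered loss is complete or deepens with time. I'm fairly confident in that design, though very slow dissociation could still look irreversible over an hour's read.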